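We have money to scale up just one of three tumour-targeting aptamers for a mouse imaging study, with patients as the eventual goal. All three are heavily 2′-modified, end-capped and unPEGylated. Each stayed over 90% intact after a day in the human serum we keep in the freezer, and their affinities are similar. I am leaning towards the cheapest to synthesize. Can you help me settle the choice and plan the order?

Hold the order briefly, because your three-way tie may come from gentle serum. A harsher one can cut half-lives by a factor of ten or more and expose severalfold gaps between molecules that look identical now.

Buy a small amount of unPEGylated, capped pegaptanib oligonucleotide as a clinical reference. Use it to screen three or more unpooled human sera, avoiding heat-inactivated products, and bank the most active. Include mouse serum for planning the imaging, without treating it as a stand-in for patients.

Test all four molecules in parallel in every serum at 37 °C, keeping concentrations and serum fractions equal. Use a prequenched zero and sample at 5, 15 and 30 minutes, then 1, 2, 4, 8 and 24 hours. Fit exponential decays to the full-length bands on denaturing PAGE and express each half-life relative to that serum's reference value. If everything survives, screen more sera.

Scale up a candidate that at least equals the reference in reactive serum, covers your imaging window in ordinary sera, and still binds afterwards. This is a lightly tested rule, so replicate narrow margins before letting price decide.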